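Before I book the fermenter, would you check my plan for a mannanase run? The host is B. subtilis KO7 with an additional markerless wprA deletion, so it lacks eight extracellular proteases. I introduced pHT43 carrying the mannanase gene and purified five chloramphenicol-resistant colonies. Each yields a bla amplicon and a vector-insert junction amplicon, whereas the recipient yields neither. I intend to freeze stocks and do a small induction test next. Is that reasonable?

A backbone amplicon indicates incoming DNA only when the recipient has no copy of its own. The eight-protease strains WB800 and WB800N fail that condition: they inherited chromosomal pBR322-derived sequence, including bla, the ColE1 origin and cat DNA, where shuttle vectors can also recombine and give resistance without free plasmid.

Your strain lacks the same proteases, but it descends from KO7 by a markerless deletion and never acquired that sequence. You can take your screen at face value. Freeze the stocks, run the small induction under selection, and bring a good producer to the fermenter.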